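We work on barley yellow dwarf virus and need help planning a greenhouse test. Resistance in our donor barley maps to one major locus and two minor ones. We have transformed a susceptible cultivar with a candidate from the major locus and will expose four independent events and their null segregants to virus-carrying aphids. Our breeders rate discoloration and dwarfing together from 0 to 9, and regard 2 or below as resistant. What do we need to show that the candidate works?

The donor has three contributing loci, and you have transferred just one gene. It could lower virus substantially and keep leaves green while plants remain short, or the reverse. The breeders' rating would then fail a useful gene because of whichever symptom remained.

Record discoloration and dwarfing as two distinct 1 to 5 scores, running from absent to severe, and keep them apart throughout the analysis. Assess about ten coded plants per event on several dates, beside plants of the same event given virus-free aphids. Test each score against the null segregants by Mann–Whitney, adjusting for multiple tests. Then measure viral RNA by RT-qPCR and calculate fold reduction as null load divided by event load.

Drop the cutoff of 2. The candidate works if independent events repeatedly hold less virus and show relief of either symptom, and protection is incomplete if the other stays. The evidence for this pattern comes from another host and virus, so let your first run identify the responsive symptom and fix that choice before the second.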